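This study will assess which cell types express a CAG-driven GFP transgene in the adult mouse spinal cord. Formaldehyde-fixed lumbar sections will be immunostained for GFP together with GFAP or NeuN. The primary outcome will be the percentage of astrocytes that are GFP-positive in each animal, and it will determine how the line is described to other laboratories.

Neuronal brightness will not be accepted as evidence of astrocyte detection. In fixed CMV-EGFP mouse forebrain, conventional staining underrepresents astrocytic EGFP, and heating markedly improves it. That benefit is not established for spinal cord or this reporter, so heating is adopted as a starting protocol, checked against adjacent unheated sections.

Before primary antibody, sections will spend 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine. The primary outcome will count astrocytes in heated sections whose signal exceeds identically heated, co-stained and imaged transgene-negative tissue.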